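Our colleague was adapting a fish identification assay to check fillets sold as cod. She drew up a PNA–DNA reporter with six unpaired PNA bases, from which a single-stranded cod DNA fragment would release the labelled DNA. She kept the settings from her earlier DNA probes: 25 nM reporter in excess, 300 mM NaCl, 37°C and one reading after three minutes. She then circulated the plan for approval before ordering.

This plan risks rejecting genuine cod. Three minutes suits an all-DNA probe, whose rate saturates around six toehold bases at about 10⁶ M⁻¹s⁻¹. PNA's tight binding does not guarantee that speed, probably because the incoming strand has to break strong PNA–DNA pairs. Under her conditions, the rate climbs all the way to ten bases and still barely reaches 10⁵ M⁻¹s⁻¹.

The most valuable change is to extend the overhang to ten, because each missing base can cost nearly twofold. If the PNA becomes too long, she can trim the paired region, provided it remains stable.

She must also read later. With reporter concentration R, 90% of the signal takes 2.3/(kR). For her reporter, that means 15 minutes optimistically and about 50 if k is 3 × 10⁴ M⁻¹s⁻¹.

Her sequence could behave differently, since the guidance comes from one sequence family. She should record pure cod target every 30 seconds for an hour or longer, confirm the endpoint with a separate fully reacted control, and choose the reading time from that curve.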